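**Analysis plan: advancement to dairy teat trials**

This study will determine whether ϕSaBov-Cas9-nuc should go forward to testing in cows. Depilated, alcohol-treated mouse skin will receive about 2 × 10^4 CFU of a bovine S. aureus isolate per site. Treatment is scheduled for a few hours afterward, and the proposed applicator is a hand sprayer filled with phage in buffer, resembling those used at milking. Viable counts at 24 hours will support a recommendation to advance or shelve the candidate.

Each colony comes from bacteria that survived treatment, either because no phage reached them or because the delivered genes failed to kill them. The count therefore reflects the application as well as the construct. In this model, sprayed liquid gives no detectable reduction even at a multiplicity of infection of 500, while an equal dose swabbed on in hydrogel reduces counts. Drying is thought to prevent the cells from producing Cas9 and its guide, though this has not been demonstrated. Spraying could thus lead us to shelve an active phage, so we will proceed as follows.

1. We will confirm the starting load and use 500 particles per CFU, which is 1 × 10^7 particles at the planned load.
2. We will mix that dose into Dynarex hydrogel and swab it over the site. The validity of the recommendation depends chiefly on this step.
3. Control animals will receive non-targeting phage at the same dose, in the same amount of gel.
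4. We will record how long sites remain moist and compare this with the time needed for killing in broth. If they dry sooner, we will first try additional gel or a non-absorbent cover in both groups, although neither is a proven remedy.
5. At 24 hours, we will recover and plate the bacteria. The effect will be the mean log10 CFU in controls minus that in treated animals, with a confidence interval.

If no reduction appears, we will check phage activity and delivery before considering a higher dose or a new construct.

Success on freshly colonized mice will leave open how the treatment performs on teats or against long-standing colonization, and it will give no grounds for assuming that a parlor spray is sufficient. If the gel treatment clearly outperforms its control, we will advance the phage to a teat pilot as a swabbed gel.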